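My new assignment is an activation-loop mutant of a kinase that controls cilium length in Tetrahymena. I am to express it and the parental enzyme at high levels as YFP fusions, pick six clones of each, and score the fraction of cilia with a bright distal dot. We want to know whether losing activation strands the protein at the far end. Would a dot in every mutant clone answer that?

It would not, because all six clones share YFP. An overproduced mutant's location can change with its tag even when the wild type's stays put. That is known for one kinase with GFP and mCherry, so mine needs checking.

I will give both enzymes an unrelated monomeric tag, change nothing else, confirm wild-type activity, and compare all four at similar expression. If the dot vanishes, neither tag wins, and I will try staining the untagged mutant, with antigen-free controls. I will claim only what both tags show.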